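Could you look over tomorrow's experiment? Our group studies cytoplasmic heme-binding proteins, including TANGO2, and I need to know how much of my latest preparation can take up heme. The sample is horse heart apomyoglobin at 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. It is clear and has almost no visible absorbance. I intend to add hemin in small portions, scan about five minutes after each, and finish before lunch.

The standard approach is the quick titration you describe, and its weakness is that it misses complexes that form slowly. That matters for TANGO2-family proteins, which can need more than four hours with ferric hemin and may respond sooner and more strongly with dithiothreitol. Your sample is apomyoglobin, however, which takes up ferric hemin promptly. Go ahead without a reductant or a day-long time course.

First, spin down any precipitate and check the protein concentration at 280 nm, because your answer depends directly on it. Make a fresh hemin stock in DMSO, establish its concentration, and wrap it in foil.

Next, put protein in one cuvette and an equal volume of buffer in another, both at 20 °C. Record their starting spectra from 300 to 600 nm.

Add identical portions of hemin to both in 1 µM steps up to 12 µM, then in 2 µM steps up to 20 µM. Keep total DMSO around 1% or less. Mix gently and wait your five minutes before each scan. Repeat one early scan to confirm that the reading has settled.

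Correct for dilution, then subtract the hemin reference and the protein's starting contribution. Plot the difference near 409 nm, the Soret maximum of ferric myoglobin, against total hemin. Expect a nearly straight rise followed by a plateau.

Finally, fit a line to each region and find their intersection. Myoglobin has one heme site, so the fraction able to bind equals the hemin concentration at that intersection divided by the total protein concentration. Don't extract a Kd, because binding is far too tight to measure at 10 µM. If the corner comes early, recheck both stock concentrations and then consider misfolded protein.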